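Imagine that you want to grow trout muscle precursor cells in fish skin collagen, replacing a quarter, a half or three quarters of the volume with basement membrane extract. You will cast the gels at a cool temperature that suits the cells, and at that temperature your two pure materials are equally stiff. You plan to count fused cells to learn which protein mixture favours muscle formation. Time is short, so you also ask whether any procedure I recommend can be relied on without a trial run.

A quick analysis would credit every change in fusion to the proteins, when stiffness might have changed along with them. Two gels that agree separately need not agree with their mixtures. Take dilute oligomeric collagen and equally stiff Matrigel. At half or three quarters Matrigel, the blend is softer than the collagen. We don't know whether dilution explains it all or whether Matrigel also interferes with fibril connections. And that behaviour is known for one pig skin formulation, so you must find out what your fish collagen does.

Here is how. First, decide how big a stiffness difference you can live with. A non-significant test won't tell you that two gels match.

Second, and this matters most, measure the storage modulus, G′, of both pure gels and every mixture. Start with half-and-half, and don't skip the quarter. Stay with one lot of extract. Polymerise each sample on the rheometer for 30 minutes, then read at 1 Hz and 1% strain, in triplicate. Use your own casting temperature, and since it is cooler than usual, check that the gels have set.

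Third, multiply each stock concentration by its volume fraction. Your mixtures keep only three quarters, a half and a quarter of the collagen.

Fourth, look at fibril length and branching by confocal reflection, since even equally stiff gels can be built differently. If you want to know what the extract does besides diluting, include collagen diluted equally with buffer.

Fifth, if a mixture is too soft, try a stronger collagen stock that keeps the final collagen concentration constant.

Now, what can you trust without a trial? You can trust the arithmetic, and the rule that a match must be measured. You cannot assume that your blends will soften, or that stronger stock will rescue them, because the extract is still diluted. So spend your limited time on the rheometer, remeasure anything you reformulate, and report stiffness as a confound wherever a gel misses your margin.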